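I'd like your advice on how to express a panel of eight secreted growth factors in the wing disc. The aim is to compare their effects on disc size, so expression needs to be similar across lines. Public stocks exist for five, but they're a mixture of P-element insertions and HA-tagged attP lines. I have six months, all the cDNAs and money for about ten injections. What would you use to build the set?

I'd make all eight afresh in one UAS vector and integrate them by phiC31 at a single landing site. Mixing the public stocks would confound growth factor identity with insertion site, vector and tag.

If the panel includes Wg or other Wnts, use a gypsy-insulated UAS attB vector for all eight, since insulators can change expression. In standard pUASTattB, several untagged Wnts can kill injected animals without GAL4, probably through hsp70 promoter leak. This varies between labs for Wg, so check your own constructs: larval or pupal death absent from the control calls for redesign before reinjection. Otherwise, pUASTattB should do.

Use attP2, which gives good induction with little leak. VK33 is a good alternative if your crosses suit it. Clone just the coding sequences, keeping their native signal peptides, with identical translation start contexts and the vector's UTRs. Leave them untagged, because tags can disturb processing and secretion. Sequence each whole plasmid, then spend eight injections on the panel and one on an empty vector control, keeping one for a repeat.

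Allow a month for cloning and two to three for balanced, PCR-verified stocks, leaving two for measurements. Keep two independent lines per construct.

Start with nubbin-GAL4 at 25°C for pouch expression, or use hh-GAL4 for a compartment comparison, remembering that secreted factors can affect both sides. If a factor is lethal with the driver, add tub-GAL80ts and shift the whole panel to 29°C together. Control crowding and use timed collections, measuring about 20 discs per genotype. Record pupariation timing too, since a delay can inflate disc size.

A shared site matches transcription, though protein levels can still differ. Check transcripts by qPCR against the common 3′ UTR, and use the public stocks to pilot your assay meanwhile.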